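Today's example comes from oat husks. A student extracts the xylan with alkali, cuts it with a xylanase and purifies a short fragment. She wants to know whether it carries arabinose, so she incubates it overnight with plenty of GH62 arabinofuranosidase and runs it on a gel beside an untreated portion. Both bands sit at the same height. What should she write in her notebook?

She cannot yet write "no arabinose". A single arabinose can resist GH62 when the next xylose carries arabinose or glucuronic acid, even overnight with ample enzyme. GH51 can still remove it, so consider neighbours as well as linkage.

She should digest separate portions with each enzyme. If only GH51 shifts the band, crowded arabinose is likely, and tandem mass spectrometry or NMR can locate it. Findings differ between laboratories, so check your own enzymes on known isolated and adjacent arabinoses. The isolated one also shows that your GH62 is active.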